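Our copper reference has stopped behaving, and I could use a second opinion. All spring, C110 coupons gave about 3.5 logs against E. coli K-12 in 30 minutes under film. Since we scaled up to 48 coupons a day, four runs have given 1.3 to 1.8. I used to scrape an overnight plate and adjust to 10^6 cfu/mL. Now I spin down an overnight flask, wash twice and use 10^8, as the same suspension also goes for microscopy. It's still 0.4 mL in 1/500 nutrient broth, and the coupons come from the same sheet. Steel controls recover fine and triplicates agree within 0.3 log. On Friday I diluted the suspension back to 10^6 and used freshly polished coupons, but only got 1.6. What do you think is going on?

My best bet is the switch from plate to flask, since broth-grown E. coli tends to be harder to kill on copper. That may not hold in every lab, so check it with your strain. Washing also removes carried-over nutrients that can help dissolve copper. Friday's run argues against density or tarnish alone, but it still used washed flask cells.

Run a small batch in triplicate, all at 10^6 cfu/mL, with identically prepared coupons and steel controls. Compare plate cells prepared the old way, plate cells washed twice, and washed flask cells.

- If only the flask cells survive well, it's growth history. Go back to plates of a fixed age.
- If both washed preparations survive well, it's the washing. Your spring figure may have depended partly on carryover.
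- If all three give about 3.5 logs, suspect handling at 48 coupons. Inoculate in timed blocks, avoid stacking dishes, and keep the suspension's waiting time short and fixed.
- If all three stay low, remake the 1/500 broth, check its pH, and then check the film and the temperature at the coupons.

You can probably keep 10^8 for both the assay and microscopy, since density often has little effect on log reduction in wet films on solid copper. This also varies between labs, so confirm it by running 10^6 and 10^8 side by side with three independent cultures. If flasks suit you better, about 1.5 logs is a usable new baseline, or try 45 to 60 minutes for more kill.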